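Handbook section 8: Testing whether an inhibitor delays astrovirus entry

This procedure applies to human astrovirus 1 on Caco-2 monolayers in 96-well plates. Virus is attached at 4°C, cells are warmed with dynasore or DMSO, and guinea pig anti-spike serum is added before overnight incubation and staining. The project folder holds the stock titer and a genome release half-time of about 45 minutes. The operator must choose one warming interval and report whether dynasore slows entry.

1. Fix the serum lot, dilution, exposure time and temperature. The time needed to escape neutralization depends on this treatment as well as the virus and cells, so any change requires recalibration.

2. Plan for hours of warming. This matters most. Uptake precedes genome release, but half-escape can come much later than the folder's 45 minutes: expect roughly two hours with serum, or one with a monoclonal. A short interval leaves too few control foci to show inhibition.

3. Add serum to some wells before any warming. They should be almost blank, as is achievable with a monoclonal. Substantial survival points to weak neutralization or plates that warmed early.

4. Using DMSO alone, add serum after 0, 30, 60, 120, 180 and 240 minutes, keeping matched wells without antiserum. This gives you a curve without spending inhibitor.

5. Make sure the samples bracket half-escape. Extend the series if counts are still climbing, and repeat with earlier points if the first warmed sample is past halfway. For other viruses, include 5, 10 and 20 minutes, because some, such as metapneumovirus, can pass halfway within ten.

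6. Calculate escaped fraction = foci with antiserum / foci without antiserum. Interpolate the time at 0.5, where there is ample signal and a delay remains visible. If you cannot calibrate, use two hours. That estimate rests on few reagents and an uncertain antibody incubation temperature, so check it with step 4 when possible.

7. Compare dynasore and DMSO at that time with identical serum treatment. Normalize each to its own wells without antiserum to account for other effects on infection. A lower fraction indicates slower entry.

8. Confirm any delay with an antibody-free assay, comparing fold changes. Never subtract half-times between assays, because escape times can be inflated. True internalization timing requires inactivating surface virus by chemical or biochemical means other than antibody.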